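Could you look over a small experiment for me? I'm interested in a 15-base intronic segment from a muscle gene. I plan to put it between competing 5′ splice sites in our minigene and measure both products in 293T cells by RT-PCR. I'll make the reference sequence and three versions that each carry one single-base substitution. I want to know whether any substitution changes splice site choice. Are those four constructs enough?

Yes, those four will do. Extra controls become necessary when you want to call a whole insert active or inactive. Supposedly neutral inserts disagree in these 293T reporters, so that kind of call normally needs a panel of unrelated sequences to define the baseline.

You are asking what a single base change does, and you already have the unmutated segment. It is the correct comparator whether it suppresses the proximal site, enhances it or does nothing. Unrelated inserts would add nothing to that comparison.

Build all four with identical cloning junctions and confirm them by sequencing. Transfect them together in triplicate, then calculate distal / (distal + proximal) for every well. Subtract the reference mean from each mutant mean, and report the difference with a confidence interval and a t test, allowing for the three comparisons.

A positive difference means that the substitution shifts splicing toward the distal site, and a negative one means a shift toward the proximal site. State each result relative to the reference segment, and order the four constructs as planned.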